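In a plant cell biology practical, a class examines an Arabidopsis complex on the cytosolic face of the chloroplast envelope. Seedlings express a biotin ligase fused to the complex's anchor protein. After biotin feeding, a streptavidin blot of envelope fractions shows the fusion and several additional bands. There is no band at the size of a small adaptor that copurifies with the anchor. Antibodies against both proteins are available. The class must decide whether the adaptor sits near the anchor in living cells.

Question 1. Does the blot show that the adaptor is far from the anchor?

No. As a rough guide, signal equals local amount times a proximity factor times readiness to accept biotin. Reading the lane by distance alone assumes that all proteins are similarly easy to label. An adaptor that reacts poorly could touch the anchor and remain invisible while more distant proteins give clear bands. The precedent comes from qualitative blots in Dictyostelium, so the class must test whether the explanation holds for this plant protein.

Question 2. What should the class do next?

They should first look for evidence that either protein has been labeled well by any nearby ligase. They should then run a ligase-only control to identify background, including the plant's own biotinylated proteins. Next, they should divide a wide blot into strips, probe these separately with streptavidin and each antibody, and reassemble the membrane. This shows whether the adaptor is present but unlabeled.

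The decisive step is to fuse the ligase to the adaptor and repeat the experiment. The same step would help if the adaptor were masked by the anchor fusion. The new construct counts as working if it reaches the envelope and labels other proteins above background, even if its own band is faint. If nothing is labeled, they should check expression, ligase activity and biotin delivery.

Question 3. How should they interpret the possible outcomes?

If the adaptor fusion labels the anchor strongly and specifically, proximity is supported despite the first blot. If tagged and native adaptor both remain faint in that same sample, the adaptor is probably a poor substrate, because even an attached, active enzyme hardly marks it. If the fusion labels itself well, low native abundance or the position of the original tag deserves attention. If neither protein labels the other, the question stays open. None of these outcomes proves direct binding.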